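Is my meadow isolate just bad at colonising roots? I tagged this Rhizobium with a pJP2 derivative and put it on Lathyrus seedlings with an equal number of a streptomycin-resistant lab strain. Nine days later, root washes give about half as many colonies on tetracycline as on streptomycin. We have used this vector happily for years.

Measure plasmid retention in this isolate before judging it. Some wild rhizobia lose pJP2 despite its par genes, and half retention alone would produce your twofold gap.

Inoculate seedlings with the isolate alone, harvest on day nine, plate without antibiotics and patch at least 100 colonies onto tetracycline. If nearly all grow, your reading stands. Otherwise, plate the mixture nonselectively and identify sensitive colonies by strain-specific PCR. As a rougher alternative, divide your tetracycline counts by the retained fraction. Then divide the corrected final strain ratio by the starting ratio.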